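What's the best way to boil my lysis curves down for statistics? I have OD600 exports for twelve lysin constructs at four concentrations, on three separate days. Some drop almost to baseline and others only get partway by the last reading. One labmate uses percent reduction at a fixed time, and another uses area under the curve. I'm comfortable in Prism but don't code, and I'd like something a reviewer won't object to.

Use the maximum lysis rate, converted to one specific activity per construct per day. Reviewers know it well. Percent reduction and area under the curve both saturate, making your better enzymes look alike.

Check that the partial curves have passed their steepest point, since some lysins lag before clearing rapidly, especially when impaired or dilute. If any are still flat or steepening, rerun them with controls for at least three hours, or you may understate their activity.

Average the technical replicates, divide each curve by its starting OD, and subtract the matching buffer control. In Prism, fit a straight line to the steepest stretch, wherever it falls, using the same rule throughout, such as five consecutive readings. The smoothed first derivative helps you locate it.

Plot rate against molar concentration, since constructs may differ in size, and take the slope over the range where the response is proportional. If a construct finishes within the first few readings even at your lowest dose, rerun it more dilute.

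Log-transform those activities and run a repeated measures one-way ANOVA matched by day, so n is three. Use Dunnett's test against a parent construct, or Tukey's for all pairs. Report fold differences with 95% confidence intervals, show the three daily points, and put the full curves in the supplement.

If curves have lags, report lag and rate separately, since area blends them. Fit Prism's Boltzmann sigmoid to finished curves only: lag is V50 minus twice the absolute Slope parameter. With no clear linear stretch, use area under the curve over a fixed window. For either, compare constructs at one shared, nonsaturating concentration, and pick the metric before looking at any P values.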